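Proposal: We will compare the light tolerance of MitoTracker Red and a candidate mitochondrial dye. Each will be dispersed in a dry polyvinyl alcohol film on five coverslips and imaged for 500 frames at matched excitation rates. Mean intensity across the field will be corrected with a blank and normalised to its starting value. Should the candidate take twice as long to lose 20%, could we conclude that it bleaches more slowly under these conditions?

Review: I paused over the field average, because pooling light hides any movement of a label within the measured area. A dye that has merely relocated then looks like one that has endured. This is a real problem with living cells, where illuminated mitochondria can lose MitoTracker Red to the endoplasmic reticulum, and overall brightness overstates the staining that remains useful.

That error requires a compartment to escape from and another to accumulate in. A dry polymer film has no organelles, and it holds the dye immobile. There is no transfer to prop up either curve, so the field average is an appropriate measure of photochemical fading.

The proposed result would support the conclusion as worded. I recommend running the comparison and analysing it as planned.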